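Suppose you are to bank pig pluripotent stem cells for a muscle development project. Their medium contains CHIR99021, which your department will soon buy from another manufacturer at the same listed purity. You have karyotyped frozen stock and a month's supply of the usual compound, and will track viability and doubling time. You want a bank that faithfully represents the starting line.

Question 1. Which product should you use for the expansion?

Use the proven product, and compare karyotypes in both before adopting the replacement. In rat embryonic stem cells in 2i, changing the CHIR99021 source can leave half or more of the cells with gained or lost chromosomes within a few passages. Whether pig cells respond likewise is unsettled, so check before committing a bank.

Question 2. Wouldn't equal purity and normal doubling times be reassuring?

No. The damage in rat cells occurs with matching labels and no obvious change in growth or death. Impurities might be responsible, through extra GSK3 inhibition or some other route, but that explanation is unproven.

Question 3. How would you run the comparison and decide?

Divide one unexposed, karyotyped vial between the products at your usual dose, keeping everything else identical. Passage at least three times, then score about 55 metaphases from each on coded slides. Calculate a 95% confidence interval for the difference in euploidy. Reject the replacement if euploidy clearly falls, and repeat with another thaw and more metaphases if the answer is unclear. Adopt it only when it meets your banking threshold and the interval rules out an unacceptable loss.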